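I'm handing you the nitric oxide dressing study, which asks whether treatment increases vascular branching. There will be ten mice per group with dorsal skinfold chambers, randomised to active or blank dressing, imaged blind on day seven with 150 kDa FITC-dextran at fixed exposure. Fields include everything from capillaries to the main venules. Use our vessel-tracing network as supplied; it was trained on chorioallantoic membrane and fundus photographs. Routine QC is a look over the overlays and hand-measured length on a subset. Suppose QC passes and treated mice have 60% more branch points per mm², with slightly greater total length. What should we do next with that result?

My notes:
Sixty percent more junctions with only slightly more vessel is an odd pairing. New sprouts and connections bring length with them, and if a roughly planar mesh simply became finer, that many extra nodes would need about a quarter more length. Splitting of existing vessels could add nodes cheaply, so the biology is possible, but I need to know where these ones sit.

Allocation and observer bias don't worry me much, with randomisation, blank dressings and blind imaging. Dextran leakage could matter because nitric oxide affects permeability, but 150 kDa tracer escapes slowly, and haze bad enough to fake this effect should be obvious in the overlays. Opening of previously unperfused capillaries would reveal existing junctions, although it should also add a good deal of traced length.

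Dilation is what I can't dismiss. Nitric oxide widens vessels, and at fixed exposure wider vessels are also brighter. The network learned from photographs of dark vessels in other tissues, and here it faces fluorescent ones ranging from capillaries to large venules. A swollen venule could be traced with little spurs or internal loops, and close neighbours could merge into false connections. Each error adds junctions and hardly any length, mainly in the treated group. The hand-measured lengths would still agree, and a glance at an overlay could easily miss it. Nothing in the QC actually tests the quantity we want to report.

So I'll hold the branching claim and recount junctions by hand on the existing raw images, using coded, randomly chosen regions from all twenty mice. I'll record the local vessel diameter at each manual and automated junction and compare groups with the mouse as the unit. If the network's surplus clusters on wide vessels and disappears by hand, it is a tracing error. If the manual counts reproduce the increase, we report more perfused branching. I think an artefact is at least as likely as not, and finding out needs no new animals.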